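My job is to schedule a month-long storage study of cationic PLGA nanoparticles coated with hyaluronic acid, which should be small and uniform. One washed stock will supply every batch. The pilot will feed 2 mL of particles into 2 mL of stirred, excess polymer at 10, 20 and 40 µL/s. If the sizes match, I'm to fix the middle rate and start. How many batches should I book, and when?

Variation between particle preparations would normally dominate my planning, but a single stock removes it from this comparison. What catches my eye is that a surface reverses its charge while more of the original material is still entering. For as long as that lasts, the vessel holds two populations that attract each other. If sticking is much quicker than feeding, modest changes in the feed may change nothing.

My additions take 200, 100 and 50 seconds. In each, negative, coated PLGA could be collecting bare, positive PLGA. The pilot would then give three equally inflated sizes, and I'd spend a month following the stability of clusters. More replicates would only make that wrong starting size more precise.

Liposomes coated with Eudragit S100 can show such a plateau, probably for this reason: slow rates agree, yet a much faster one lowers size and polydispersity. For PLGA it's only a suspicion, so the pilot has to settle it before I commit the month.

I'll book nine pilot batches: three at 20 µL/s, three at 250 µL/s, which takes eight seconds, and three by one quick injection, all into excess polymer at about 1000 rpm. I'll rank them by size and polydispersity against the bare stock, and call rate unimportant only if even the injection brings no gain. I'll also reserve a day for lower and higher polymer concentrations in case clumping persists, since too little causes aggregation but more may not help. Then I'll start the storage clock on three fresh batches made by the best reproducible method.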